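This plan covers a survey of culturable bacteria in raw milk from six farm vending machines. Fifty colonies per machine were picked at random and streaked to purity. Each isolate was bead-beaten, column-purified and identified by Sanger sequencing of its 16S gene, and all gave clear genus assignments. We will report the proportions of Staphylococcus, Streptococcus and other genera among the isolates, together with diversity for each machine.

Beating without prior enzyme digestion can under-represent these two genera when a mixed milk pellet is extracted and abundance is inferred from reads. That effect varies between labs, and anyone sequencing pellets should check it with split extractions. Here, each tube held one organism, and every isolate was identified and counts once, however much DNA it released. The existing extractions therefore stand.

We will divide each genus's colony count by 50 to obtain p, calculate effective Shannon diversity as exp(−Σ p ln p), and report both as describing the cultured fraction.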